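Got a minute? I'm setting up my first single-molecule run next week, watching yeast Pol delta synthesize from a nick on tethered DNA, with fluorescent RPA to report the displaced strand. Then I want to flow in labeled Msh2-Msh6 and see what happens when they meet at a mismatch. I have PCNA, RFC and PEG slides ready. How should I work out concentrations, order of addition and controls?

Get synthesis working first, then Msh2-Msh6 binding alone, and combine them last. Before using slides, confirm strand displacement on a gel with your labeled RPA, with and without Msh2-Msh6. Wild-type Pol delta tends to idle at nicks, so a preformed 5′ flap of about 30 nucleotides helps, as does exonuclease-deficient polymerase.

I'd start at 30°C in 25 mM Tris pH 7.5, 50 to 100 mM potassium acetate, 8 mM magnesium acetate, 1 mM DTT, 0.1 mg/mL BSA and 1 mM ATP, plus Trolox and an oxygen scavenger. Load 20 nM PCNA trimer with 5 nM RFC for five minutes, then add 10 to 20 nM Pol delta, 100 µM each dNTP and 2 to 10 nM RPA, keeping PCNA and RFC present. Titrate Msh2-Msh6 from 1 to 5 nM, aiming for resolvable single spots. Keep PCNA in excess in every flow, because Msh2-Msh6 suppresses strand displacement through its PCNA interaction and can nearly abolish it at a slight molar excess. The ratio may differ on tethered DNA, so titrate it there.

For encounters, bind Msh2-Msh6 before starting synthesis with dNTPs, because displacement through the mismatch erases it. Put the mismatch a few hundred bases from the nick, adjusting to your measured synthesis length. Expect ATP to send Msh2-Msh6 sliding away, so keep it in solution for reloading.

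Your key controls are no dNTPs, no polymerase, unnicked DNA and homoduplex, plus single-color runs for bleed-through and bleaching. Because Msh2-Msh6 binds PCNA, neither colocalization nor stalling alone proves mismatch recognition. Compare stalls with those on homoduplex and, if available, with a mutant defective in PCNA binding. If the surface is sticky, add a Tween 20 wash.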